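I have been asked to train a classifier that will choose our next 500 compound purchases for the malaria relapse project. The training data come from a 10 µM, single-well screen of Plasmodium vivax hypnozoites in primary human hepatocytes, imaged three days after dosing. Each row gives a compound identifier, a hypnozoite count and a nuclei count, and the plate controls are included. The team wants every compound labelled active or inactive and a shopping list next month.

The purchases depend on the labels, so I need to think about what an unchanged count means. Damaged hypnozoites stay visible until cleared, and poisoned hepatocytes often seem unable to clear them. Something active at 1 µM and toxic at 5 µM could look like vehicle here. If I simply threshold the counts, I may teach the model to avoid the very chemistry we want.

I therefore need a third label, "unresolved". First I will compute inhibition as 100 × (vehicle − test)/(vehicle − positive control), checking for about 40–50 hypnozoites per vehicle well and a dependable control such as 200 nM nigericin. Nontoxic wells above about 75% become provisional actives, and the other nontoxic wells become provisional inactives. Any well missing roughly 20% or more of its nuclei is unresolved, regardless of inhibition, and stays out of training until retested.

Next I will request those compounds at tenfold and hundredfold dilutions. Most will probably be nonselective, and nobody knows the recovery rate, so I cannot guess their labels.

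Promising retests and provisional actives then need duplicate curves of about twelve threefold steps from 50 µM. I want fresh nuclei counts, since one well can miss toxicity and HepG2 values are a poor substitute. For each curve I will record CC20, the concentration removing 20% of nuclei, or a bound. Points that are both toxic and rebounding stay on the plot but out of the sigmoid fit, where they would distort potency and maximum effect.

A final active label requires repeatable inhibition with nuclei intact. A threefold EC50 margin alone will not do, and reductions alongside 15–20% nuclei loss remain suspect. I will also withhold primaquine-like negatives until they have been read at days 12–20.

The explanation is unproven and the observations come from one platform, so I will check that our rebounds coincide with host damage. Any that do not need checking for precipitation, dispensing faults or segmentation errors.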